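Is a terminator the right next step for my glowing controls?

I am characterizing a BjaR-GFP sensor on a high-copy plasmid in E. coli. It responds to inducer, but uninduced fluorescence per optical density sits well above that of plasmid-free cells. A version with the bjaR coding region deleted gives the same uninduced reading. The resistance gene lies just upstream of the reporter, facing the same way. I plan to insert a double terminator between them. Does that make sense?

Yes, go ahead. When leak comes from a large excess of BjaR, cutting its translation about a hundredfold can lower background and raise output, at the price of needing more inducer. But that kind of leak disappears when bjaR is deleted, and yours is unchanged. Weakening its translation would therefore leave your background in place. Readthrough or basal activity of the reporter promoter is the likely source. Insert the terminator and remeasure with and without inducer, including plasmid-free cells. If the glow persists, work on the reporter promoter itself.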